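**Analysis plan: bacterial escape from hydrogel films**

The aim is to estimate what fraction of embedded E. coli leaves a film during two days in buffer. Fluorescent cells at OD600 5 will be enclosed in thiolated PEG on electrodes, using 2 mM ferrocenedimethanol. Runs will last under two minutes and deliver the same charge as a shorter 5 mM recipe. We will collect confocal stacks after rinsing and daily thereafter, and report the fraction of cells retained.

A retention estimate depends on a well-loaded starting film, and matching charge will not secure one. E. coli entrapment is weak at 2 mM and strong at 5 mM, for reasons still unresolved. The proposed films would leave us calculating fractions from few cells.

We will settle the formulation before starting the time course. Films containing our strain will be made at 5 mM and 2 mM to equal charge. The interval from loading to deposition will be fixed, because settling changes how many cells are caught. We will rinse the films and compare thickness and cell signal, with 0.1% of the PEG carrying a contrasting fluorescent label to show the gel's boundaries.

Retention will then be calculated as the cell count inside the gel on each day divided by the count just after rinsing. This is a net figure, since any division also affects it. Charge will never stand in for the starting count.

The time course will use 5 mM unless 2 mM matches it on both measures. Poor loading will be corrected with more mediator rather than longer deposition.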